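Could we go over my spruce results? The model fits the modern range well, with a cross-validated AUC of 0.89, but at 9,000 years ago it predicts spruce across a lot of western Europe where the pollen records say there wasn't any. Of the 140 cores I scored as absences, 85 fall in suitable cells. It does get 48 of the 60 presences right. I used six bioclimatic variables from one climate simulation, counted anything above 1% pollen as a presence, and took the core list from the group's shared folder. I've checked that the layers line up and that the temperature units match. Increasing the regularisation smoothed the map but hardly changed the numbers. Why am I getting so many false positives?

My best bet is that the model finds climate spruce could tolerate in places it didn't occupy. Your hindcast TSS is only 0.19, and a good modern AUC doesn't guarantee transfer. I'd consider these causes:

1. Spruce hadn't arrived or was outcompeted. Much of its westward spread came after 9,000 years ago. Map the 85 errors and repeat at 6,000 and 3,000 years. Errors that retreat as spruce spreads support this, in which case add a dispersal constraint.

2. Your modern records include plantations, which are widespread in western Europe. This is the quickest check, so do it first: overlay the EUFORGEN native range and refit without records outside it.

3. The simulation is too cool or wet there. Try a second one, and use a MESS map to flag extrapolation, since seasonality was stronger then.

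4. Your suitability cutoff is too generous. If AUC against the cores is good, reset the cutoff by maximising sensitivity plus specificity on modern data.

5. Some absences are wrong. Small populations can fall below 1%, so rescore at 0.5% and check macrofossils. Confirm that the shared cores actually cover 9,000 calibrated years ago and that blanks weren't read as zeros.

If the mismatch survives the last four checks, report it as potentially suitable but unoccupied range rather than tuning it away.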